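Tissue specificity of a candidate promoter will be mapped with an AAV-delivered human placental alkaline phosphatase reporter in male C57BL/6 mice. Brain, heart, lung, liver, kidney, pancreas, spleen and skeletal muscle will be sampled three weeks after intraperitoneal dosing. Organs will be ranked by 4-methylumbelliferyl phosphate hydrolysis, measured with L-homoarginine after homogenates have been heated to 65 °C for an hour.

The panel includes kidney, which in these animals gives high readings after heat and L-homoarginine even when no vector is given. The other seven tissues lack comparable background, so a simple ranking could falsely single out kidney as a site of promoter activity.

Vehicle kidneys will therefore be measured together with treated kidneys throughout. A preliminary plate will carry standards, a buffer blank, and kidney and liver from about three vehicle mice at 30 µg protein per well. Only if kidney matches the low liver and blank slopes will it be ranked routinely.

A paraformaldehyde-fixed piece of every kidney will be stained for reporter, with vehicle and known positive tissue for reference. Where both groups read similarly high and staining is absent, the report will identify the signal as background, note that faint expression is not excluded, and explain why only seven organs are ranked. Kidney data lacking controls will remain unresolved. Kidney will be listed as an expressing organ only on an excess over vehicle confirmed by staining or reporter mRNA.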